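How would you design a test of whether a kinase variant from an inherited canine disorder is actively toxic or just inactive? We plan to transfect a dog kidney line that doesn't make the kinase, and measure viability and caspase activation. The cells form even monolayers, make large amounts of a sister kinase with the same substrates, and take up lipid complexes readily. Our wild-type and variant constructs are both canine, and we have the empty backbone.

Best answer: People often worry about a species mismatch in this sort of work, but your constructs and cells are all canine.

I'd think instead about the overlap between what you add and what is there already. A cell may cope with one source of an activity and fail with two. If the healthy protein thereby becomes damaging, it can no longer show you what is abnormal about the variant.

Your substrates already have the sister kinase acting on them. Wild type might tip the cells into apoptosis, so that a truly toxic variant looks unremarkable. There is only slim precedent for this, and summed activity is just its likely explanation, so treat it as something to check.

To find out whether the paralog is covering up a gain of function, test backbone, wild type and variant both with and without its knockdown. Use siRNA designed against the dog transcript, with a control siRNA alongside, starting near 7.5 nM a day before the plasmids. Make sure that depleted backbone cells stay well, and blot for knockdown and equal kinase expression. Compare every group with backbone given the same siRNA, and repeat with an independent siRNA. In depleted cells an inactive variant should behave like backbone, while an actively toxic one should keep killing even when wild type doesn't.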